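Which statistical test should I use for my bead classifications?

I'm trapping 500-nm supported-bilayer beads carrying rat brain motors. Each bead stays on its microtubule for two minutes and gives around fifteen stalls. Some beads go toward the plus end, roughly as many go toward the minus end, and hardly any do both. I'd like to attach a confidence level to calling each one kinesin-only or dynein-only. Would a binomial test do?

A binomial calculation needs independent trials, and you currently have one per bead. All fifteen stalls came from the same placement, where a small patch of membrane faced the microtubule. Your pattern could arise even if every bead had both motors. A fluid bilayer doesn't rescue this, since a motor can cross that patch in roughly ten milliseconds but needs hundreds or more to bind.

Raise each bead off the track and away from the coverslip, shutter the trap so it tumbles, and keep watching it. Then grab it again and retest on the original microtubule.

With your even split, about half should reverse on the first retest if all carry both motors. None should if they carry just one type. Now your binomial reasoning applies: assuming similar beads, a mixed bead looks one-way through n independent, active placements with probability 2 × 0.5ⁿ, or about 3% at six.

For a separate check, inhibit dynein with ciliobrevin. If the minus-directed beads also carry kinesin, motion should become almost entirely plus-directed while the motile fraction holds steady.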